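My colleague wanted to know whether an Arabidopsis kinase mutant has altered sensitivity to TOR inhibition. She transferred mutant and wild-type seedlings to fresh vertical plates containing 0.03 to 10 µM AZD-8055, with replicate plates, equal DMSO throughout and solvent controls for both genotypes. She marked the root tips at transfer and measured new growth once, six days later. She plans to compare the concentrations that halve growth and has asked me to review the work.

A single final measurement deserves a second look whenever a drug might stop working partway through the assay. That can happen with poorly soluble compounds such as rapamycin at around 10 µM, whose effect on agar may be gone after a day or two, perhaps through precipitation. The total then blends inhibited and recovered growth. In that case, one marks the tips daily, divides each increment by the matching solvent control's, and compares genotypes before recovery.

Her plates, however, contain AZD-8055, which gives sustained inhibition. Growth over six days therefore reflects a drug that acted throughout, and her endpoint is adequate. There is no reason to repeat the work with daily marks.

She should proceed as planned, expressing growth at each dose as a fraction of that genotype's DMSO control. She can then fit a curve for each genotype and compare the concentrations that halve growth, with uncertainty estimated from replicate plates. Wild type should fall somewhere near 0.6 µM, and this design can resolve a shift of about twofold.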